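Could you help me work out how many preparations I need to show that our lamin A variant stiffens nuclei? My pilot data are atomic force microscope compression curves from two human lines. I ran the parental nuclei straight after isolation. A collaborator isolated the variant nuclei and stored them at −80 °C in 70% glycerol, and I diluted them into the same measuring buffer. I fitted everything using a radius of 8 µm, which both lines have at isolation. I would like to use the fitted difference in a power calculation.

Normally you would take the pilot difference as your effect size, but yours mixes genotype with storage. Nuclei banked that way can remain about a quarter narrower and a third shorter after dilution. Your variant's radius may therefore be nearer 6 µm.

Refitting alone will not settle this. Smaller nuclei tend to have higher apparent moduli, and shrinkage might double the value. That estimate is extrapolated from differences between cell lines, so check it directly.

1. Repeat the pilot with both lines fresh or both stored identically. This matters most.
2. Split a parental preparation and measure size and stiffness in at least 20 fresh and 20 thawed nuclei, using your working buffer, surface and delay.
3. Record every nucleus's half-width R and, separately, its height h. Use √(R(2R − h)) as the contact radius in a two-plate model with adhesion.
4. Hold indentation and frequency constant, and plot modulus against size.
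5. Calculate sample size from the storage-matched difference and the variation between independent preparations.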